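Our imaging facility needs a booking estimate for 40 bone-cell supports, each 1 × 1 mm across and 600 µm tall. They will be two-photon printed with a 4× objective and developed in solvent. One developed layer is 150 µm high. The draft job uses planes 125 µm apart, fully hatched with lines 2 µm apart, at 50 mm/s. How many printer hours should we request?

**1. Can the booking be calculated from the draft job?**

It cannot yet, because the hours depend on the layer count, and the 125 µm interval is untested. A lone layer can suggest an interval around five times wider than a stack tolerates. The likely reason is that weakly crosslinked fringes contribute height but make poor bonds. The supports could emerge squat or twisted, or vanish altogether. Neither a stronger beam nor a slower scan should be relied on to prevent this.

**2. How do we obtain an interval worth budgeting for?**

First, establish which powers and speeds leave single layers standing after development. Within that range, write 100 × 100 × 600 µm blocks at intervals from 10 to 120 µm, varying power at several speeds. Retain the 2 µm hatch and the intended surface treatment.

Develop them exactly like the supports and obtain side views, for example by two-photon fluorescence. Record survival and shape, and graph the fraction of design height reached against interval. Short or damaged blocks call for closer planes, while sound but overly tall ones suggest overcuring.

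Keep the largest interval that dependably gives intact blocks near 600 µm. Then find the fastest scan at which they still pass. This test is needed because the fivefold estimate has a narrow basis and may not fit your resin.

**3. How does that become a booking?**

Each plane contains about 500 lines of 1 mm. Reslice at the chosen interval to get the layer count N. At speed v in mm/s,

writing hours = 40 × N × 500/(3600 × v).

Suppose the blocks supported 25 µm, giving roughly 24 planes. Writing would take about 2.7 hours at 50 mm/s, or 0.9 hours if 150 mm/s also passed. Add time for calibration, stage movement and handling, and compare one support before and after development before running the rest.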